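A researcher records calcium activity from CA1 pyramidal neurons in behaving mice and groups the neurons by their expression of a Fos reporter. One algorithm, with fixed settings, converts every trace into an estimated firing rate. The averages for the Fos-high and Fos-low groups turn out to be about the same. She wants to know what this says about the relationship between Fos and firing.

Question 1. What should she infer from the matching averages?

The Fos-high neurons probably fire more, or in another pattern. Induced neurons show smaller calcium responses to identical spiking in slices, so fixed settings are likely to undercount them. Similar kinetics and intrinsic electrophysiology do not rule this out.

Question 2. How can she estimate the real ratio?

She should image neighbouring neurons of each type while triggering known spike numbers, including bursts, in current clamp, with her own indicator and expression method. Integrated signal per spike, high over low, gives g. If summation is near linear, she divides the behavioural high-to-low ratio of integrated ΔF/F per second by g. With equal signals, a purely hypothetical g of 0.75 would give 1/0.75, or a third more spikes.

Question 3. What may she claim without that measurement?

She may say that inferred rates were similar and that smaller responses per spike ex vivo mean true Fos-high rates may be higher. The evidence is thin and confined to slices, and distinguishing spike number from pattern during behaviour takes electrophysiology.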